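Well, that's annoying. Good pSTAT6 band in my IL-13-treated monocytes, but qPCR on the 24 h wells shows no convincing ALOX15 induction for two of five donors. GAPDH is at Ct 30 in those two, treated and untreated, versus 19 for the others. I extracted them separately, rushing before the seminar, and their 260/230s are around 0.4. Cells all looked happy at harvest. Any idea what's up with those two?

It's almost certainly those RNA preps. Eleven cycles means roughly 2,000-fold less GAPDH signal, enough to hide ALOX15 induction. The 260/230 suggests guanidine or phenol carryover, poor recovery, or both.

1. Run GAPDH on neat and 1:10 cDNA. Dilution should add about 3.3 cycles, so a smaller shift or earlier Ct indicates PCR inhibition. A normal shift doesn't exclude failed reverse transcription.
2. Measure the RNA by Qubit, since contaminants can inflate NanoDrop readings.
3. If there's enough, do a column cleanup with an extra wash and dry spin, then remake the cDNA alongside a good donor.
4. If RNA is scarce or GAPDH stays late, extract spare wells or repeat the stimulation.

Don't count them as nonresponders yet. Next time you're rushed, freeze the lysates at minus 80°C and extract later.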